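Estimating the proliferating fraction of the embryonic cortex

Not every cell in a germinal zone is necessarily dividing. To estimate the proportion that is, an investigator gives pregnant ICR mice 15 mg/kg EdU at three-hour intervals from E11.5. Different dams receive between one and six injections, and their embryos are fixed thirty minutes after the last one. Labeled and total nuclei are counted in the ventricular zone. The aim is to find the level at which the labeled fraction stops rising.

This design should be carried out with its short intervals intact. The estimate depends on exposing each cycling cell during S phase, so the gap between injections must be shorter than that phase.

A different priority governs experiments in which treated embryos must become adults. Frequent dosing during E11.5–E12.5 can eliminate nearly an entire cohort through stillbirth or maternal abandonment, and four injections six hours apart are then the safer starting point. Here every embryo is fixed within a day of the first dose, long before delivery. Adopting the wider spacing would offer no relevant survival benefit and could leave cycling cells unmarked.

For each time point, divide EdU-positive nuclei by all ventricular zone nuclei at matched positions, treating the litter as the replicate. Plot this fraction against time since the first injection. The plateau estimates the proliferating fraction, and the series should be extended if the curve is still rising. Tissue toxicity remains possible, so compare cell death and mitotic counts with those of vehicle-treated embryos.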